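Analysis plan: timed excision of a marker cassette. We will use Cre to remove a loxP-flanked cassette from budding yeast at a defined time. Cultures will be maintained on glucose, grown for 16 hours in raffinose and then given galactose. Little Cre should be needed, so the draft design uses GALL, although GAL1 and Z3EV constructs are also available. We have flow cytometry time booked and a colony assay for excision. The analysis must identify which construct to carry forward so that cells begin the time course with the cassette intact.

The primary endpoint will be leak in raffinose. Induced strength will not serve as a proxy: GALL is about 50-fold weaker than full-length GAL1, yet leaks more in this medium. Its truncation probably explains this by breaking the pair of Gal4 sites needed for complete Gal80 repression. GAL1 therefore replaces GALL as our default.

Each promoter will drive the same fluorescent protein from a verified single integrated copy. We will omit degrons, which hide weak expression. Steady-state readings will be taken in both glucose and raffinose, but raffinose will decide the ranking because Mig1 repression masks the difference in glucose.

After subtracting reporter-free cells grown in the matching medium, we will calculate:

Leak = corrected uninduced signal / corrected fully induced GAL1 signal.

We will select the tightest promoter whose speed, strength and uniformity are adequate in single cells carrying a destabilized reporter.

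Because fluorescence does not give a recombination rate, we will score excision after raffinose growth and in an uninduced culture at the final time point. Excessive background will prompt a shorter raffinose period.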